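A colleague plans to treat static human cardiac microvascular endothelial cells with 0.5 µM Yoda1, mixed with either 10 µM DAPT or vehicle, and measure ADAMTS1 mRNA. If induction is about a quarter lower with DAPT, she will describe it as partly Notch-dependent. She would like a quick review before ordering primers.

DAPT goes in alongside Yoda1 here, which lowers the calcium response in these cells by about 30%, a figure based on limited evidence. Losing a quarter of the induction therefore wouldn't establish a role for Notch. She should add an arm with 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage without detectably altering calcium, and record calcium with each drug and vehicle under her assay conditions. If DAPT lowers it, she should credit the pathway only if GI254023X spares calcium and also reduces induction. A loss with DAPT alone is inconclusive.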